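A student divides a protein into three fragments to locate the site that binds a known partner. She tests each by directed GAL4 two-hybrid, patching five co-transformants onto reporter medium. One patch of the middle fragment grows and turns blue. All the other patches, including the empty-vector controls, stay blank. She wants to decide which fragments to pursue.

**Can she discard the blank fragments?**
No. True binding sometimes activates only 5–20% of colonies, although that range comes from limited evidence. At 10%, five colonies miss it with probability 0.9^5, about 59%.

**Should she mix colonies and require uniform growth?**
No. Mixing obscures how many respond, and requiring uniformity rejects real partners.

**What should she do next?**
She should score 50–100 individual colonies for the intact protein, each fragment and both empty-vector controls, then pursue fragments whose responding fraction exceeds background in independent transformations.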